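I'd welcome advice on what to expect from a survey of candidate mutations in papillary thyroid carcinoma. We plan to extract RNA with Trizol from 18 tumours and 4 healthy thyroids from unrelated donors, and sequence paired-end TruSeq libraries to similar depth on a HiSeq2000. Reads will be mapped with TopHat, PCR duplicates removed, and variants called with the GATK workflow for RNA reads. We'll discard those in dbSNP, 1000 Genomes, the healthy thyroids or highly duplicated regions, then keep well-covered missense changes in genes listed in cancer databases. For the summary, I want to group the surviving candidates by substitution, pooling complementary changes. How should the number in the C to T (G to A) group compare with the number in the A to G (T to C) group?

The C to T (G to A) group should be the larger, probably the largest of the six classes. As a rough estimate, expect it to be around two to three times the size of the A to G (T to C) group, although a short candidate list will make that ratio noisy.

Your survivors will be a mixture of somatic mutations and rare inherited variants, since unrelated healthy donors cannot remove a patient's private germline changes. Both sources favour C to T. Methylated cytosine at CpG sites deaminates readily to thymine, and coding sequence is relatively rich in CpG. APOBEC activity adds further C to T changes in some thyroid tumours. A to G transitions are common too, but have no comparably strong hotspot.

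Because you are calling from RNA, it is natural to wonder about ADAR editing, which converts adenosine to inosine and is read as A to G. It can make that class dominate an unfiltered list of novel RNA variants. To reverse your result, however, it would have to supply many missense changes in cancer genes that are absent from healthy thyroid. The overwhelming majority of editing occurs in Alu repeats within introns and untranslated regions, which your missense requirement excludes. Sites edited strongly enough to recode a protein at a callable level are few, and they tend to recur between people, so the healthy thyroids will remove many of them. Restricting the list to cancer genes shrinks the remainder again. An occasional edited site may survive, but that is very unlikely to change the ranking.

BRAF V600E, the driver you are most likely to see repeatedly, is a T to A change and adds to neither group. Your summary should therefore show the familiar transition-rich spectrum, with C to T clearly ahead of A to G.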